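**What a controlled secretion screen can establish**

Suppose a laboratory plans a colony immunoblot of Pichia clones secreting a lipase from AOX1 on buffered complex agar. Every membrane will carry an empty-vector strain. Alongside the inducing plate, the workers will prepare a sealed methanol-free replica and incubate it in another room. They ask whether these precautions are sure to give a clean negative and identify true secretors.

The design is sound, but it does not guarantee a blank replica. A strong secretor can stain as darkly without added methanol as with 1%, as an albumin-secreting MutS strain does. Vapor from nearby plates and partial derepression after leaving glycerol are both possible explanations, and isolation addresses only the first.

The empty-vector patch is therefore the negative control, while the isolated replica tests how the lipase clones behave. Wash and stain the membranes together, photograph them early and late, and count only color exceeding that patch. With phosphatase-linked detection, host enzymes leave a faint stain on long development. A dark control means that background must be resolved before scoring.

A clone that is no darker than the control on the isolated plate can use methanol omission as a negative. A darker clone cannot, although it remains a candidate producer.

Even a properly scored dark clone can lack detectable product in its supernatant. Select hits against the empty-vector patch, and advance those confirmed by Western blot.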